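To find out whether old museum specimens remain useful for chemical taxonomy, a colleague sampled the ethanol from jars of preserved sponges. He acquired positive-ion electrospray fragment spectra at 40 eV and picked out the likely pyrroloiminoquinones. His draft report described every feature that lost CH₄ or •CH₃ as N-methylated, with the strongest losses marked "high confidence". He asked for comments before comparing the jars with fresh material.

The draft probably overcounts N-methyl compounds. Both losses can arise from pyrroloiminoquinones that contain no methyl at all, apparently through a rearrangement of the shared core. The confidence grades should also go, since no intensity threshold is known to distinguish the two origins.

He can reuse his spectra. After checking mass bias, he should work out each precursor's formula and class, then compare it with its unmethylated parent. A fragment near m/z 211.04, for example, suggests a tsitsikammamine. A methylated member should have a precursor 14.0157 Da heavier and a fragment near 159.05 in place of 145.03. He must also consider whether the added carbon is O-methyl, S-methyl or part of a side chain.

Concordant formulas and fragments, or a reference match, justify a putative call of either N-methyl or unmethylated. Anything less should stay unassigned. He should expect unresolved discorhabdins, for which no N-methyl marker is established.

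Support for these markers is limited, so he should verify the approach with methyl-free and N-methyl standards before drawing conclusions about preservation.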